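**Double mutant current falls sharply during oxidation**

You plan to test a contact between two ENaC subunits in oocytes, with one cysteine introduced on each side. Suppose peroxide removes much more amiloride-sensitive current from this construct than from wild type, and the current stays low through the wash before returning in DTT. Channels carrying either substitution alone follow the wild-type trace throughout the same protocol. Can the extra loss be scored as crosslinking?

A single engineered cysteine can make ENaC in oocytes lose substantially more current to peroxide than wild type does, and DTT fails to restore that current. When a pair contains such a cysteine, the double mutant's excess inhibition can be mistaken for a bond between the two positions. Those are the pairs for which a short, dilute copper pulse replaces peroxide.

Here, each substitution alone behaves like wild type under the same treatment. Neither cysteine produces extra inhibition on its own, whatever the chemistry behind that effect at other sites. The additional loss appears only when both are present, remains after the oxidant is gone and disappears on reduction. The usual reading is therefore right, and peroxide is a suitable reagent for this pair.

Divide the amiloride-sensitive current after peroxide by its baseline value in each oocyte, and compare the ratios across constructs as planned. Keep your peroxide protocol, and score the double mutant's extra, DTT-reversible inhibition as evidence of crosslinking.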